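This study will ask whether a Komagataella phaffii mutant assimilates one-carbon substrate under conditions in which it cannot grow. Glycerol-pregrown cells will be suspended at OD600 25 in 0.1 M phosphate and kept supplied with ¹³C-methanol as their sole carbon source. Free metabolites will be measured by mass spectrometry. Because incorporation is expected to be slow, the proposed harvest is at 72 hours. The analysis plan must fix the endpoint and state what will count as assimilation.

**Endpoint.** The harvest will be at 72 hours, as proposed. A three-day incubation understates assimilation when non-growing K. phaffii is fed only ¹³C-formate, because free metabolites then carry less label on day three than on day one despite refeeding. The substrate here is methanol. Non-growing mutants kept supplied with it gain label over three days, so shortening the incubation would sacrifice signal.

**Procedure.**

1. Independent precultures will be washed to remove glycerol. Each will be divided between a flask receiving ¹³C-methanol and a control receiving unlabelled methanol.
2. Residual methanol will be measured and replenished throughout the three days, with both sets treated alike, so that consumption and evaporation do not leave the cells without substrate.
3. Optical density will be recorded at the start and the end to document the absence of growth.
4. At 72 hours, all cultures will be rapidly quenched and extracted by the same procedure. Labelled and control extracts will be run in one batch, in random order.
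5. Isotopologue peaks will be integrated for each target metabolite, including serine, glycine and aspartate. The controls will be inspected for overlapping peaks that could mimic label.
6. Distributions will be corrected for natural isotope abundance. Mean enrichment will be calculated as Σ(i × mᵢ)/n, where mᵢ is the fraction of molecules carrying i labelled carbons and n is the number of metabolite carbons in the measured ion.

**Interpretation.** Each independent culture will count as one replicate, and individual values will be shown beside their mean. A metabolite will be called labelled when it exceeds its control by more than replicate scatter and measurement error. Such enrichment will be reported as incorporation of methanol carbon into that pool.

The study will proceed with the full three-day incubation and a single harvest.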